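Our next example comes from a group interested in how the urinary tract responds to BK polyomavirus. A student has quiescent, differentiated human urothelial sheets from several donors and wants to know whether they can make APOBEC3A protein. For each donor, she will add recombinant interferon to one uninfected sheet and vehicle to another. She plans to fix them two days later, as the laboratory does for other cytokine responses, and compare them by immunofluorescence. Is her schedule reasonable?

It is. You may remember that BK-infected urothelium needs about three weeks before APOBEC3 staining becomes widespread. In that setting, viral proteins accumulate well before the tissue responds, and the signal arrives with cell damage and extrusion, apparently in part through late interferon signalling. Fixing as soon as the virus is visible misses it.

But look at what goes into her wells. She supplies the interferon herself, to uninfected cells. There is no infection that has to run its course, and signalling begins within minutes to hours. An ordinary cytokine schedule is appropriate, so let us go through it.

First, she confirms that the sheets are intact and differentiated, and pairs them by donor and culture age. Second, she adds interferon at the laboratory's established concentration to one and the same volume of vehicle to the other. Third, she fixes both at 48 hours under identical conditions. If she has spare sheets, a 24-hour pair will show whether the signal is rising or falling.

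Fourth, she stains all the samples together with an APOBEC3A-specific antibody and a nuclear counterstain. She includes a known positive sample and a control without primary antibody. She also stains for a familiar protein induced by her type of interferon, to confirm that the treatment worked.

Fifth, she chooses fields using the nuclear channel and images them at constant settings. Finally, she subtracts background, averages the signal per cell for each sheet, and calculates treated minus vehicle within each donor. The donors are her replicates.

If APOBEC3A stays flat, she checks the treatment and staining controls, then considers dose and a short time course, as she would for any cytokine. She has no reason to hold these cultures for three weeks, and she can go ahead as planned.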